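Reading hastily, I'd have said that a protein still recovering RNA after harsh Empigen detergent must touch that RNA directly. In fact, the exon junction complex locks around RNA, so even its indirectly attached subunits hold on while looser partners wash away.

Similarly, collagen IV remains prominent in mass spectra of tissue sheets dissolved with collagenase, the very enzyme that chops it up. Its resistant ends probably supply the signal. Both treatments destroy selectively, leaving something sturdy to detect.

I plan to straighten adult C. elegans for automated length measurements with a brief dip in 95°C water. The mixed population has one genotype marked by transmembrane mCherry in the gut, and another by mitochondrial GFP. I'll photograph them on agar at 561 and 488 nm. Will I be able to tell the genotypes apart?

Here too a destructive step precedes detection, and the fate of the whole says little about each part. Heat is my detergent or enzyme, and anchored mCherry my likely survivor. Writing off both colours would waste a usable marker.

The analogies can't say which locations are safe, and the mechanism in worms is unknown. Empirically, plasma membrane reporters generally keep their brightness and position, while mitochondrial ones dim or become disorganized, even in the inner membrane. Gut autofluorescence nearly vanishes at both wavelengths. So I expect clear red outlines and unreliable green. I'll heat each strain separately first, cool promptly, and compare with live siblings and untagged worms at identical settings. If red holds, I'll genotype by that alone.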